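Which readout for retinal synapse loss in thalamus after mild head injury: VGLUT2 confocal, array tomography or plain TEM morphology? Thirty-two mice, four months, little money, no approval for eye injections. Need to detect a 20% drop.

Use VGLUT2 confocal in the dLGN. It labels predominantly retinal terminals without injections and fits your budget and schedule. With 16 mice per group, you have about 80% power for a 20% drop if the between-animal standard deviation is just under 20% of the mean.

1. Perfuse with 4% paraformaldehyde, keep postfixation identical, and cut at 40 µm. Check staining penetration and variability in the first few shams.
2. Stain every fourth section, balancing groups across batches.
3. Take two or three short stacks in each of four sections, using a 63× oil objective and 0.3 µm steps. Sample the core, since the shell also receives VGLUT2-positive collicular input.
4. Measure puncta density and size blind, treating each mouse as one observation.
5. Estimate dLGN volume from the series, because shrinkage can hide loss.

The main weakness is that reduced VGLUT2 expression can mimic terminal loss. At collection, postfix the opposite dLGN in glutaraldehyde so you can check any drop by TEM in three or four mice per group. TEM is too slow for the main count, and injury can alter the pale mitochondria used to identify retinal terminals.

Array tomography resolves individual synapses better than confocal, but I'd choose it only if a nearby lab already runs it cheaply.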